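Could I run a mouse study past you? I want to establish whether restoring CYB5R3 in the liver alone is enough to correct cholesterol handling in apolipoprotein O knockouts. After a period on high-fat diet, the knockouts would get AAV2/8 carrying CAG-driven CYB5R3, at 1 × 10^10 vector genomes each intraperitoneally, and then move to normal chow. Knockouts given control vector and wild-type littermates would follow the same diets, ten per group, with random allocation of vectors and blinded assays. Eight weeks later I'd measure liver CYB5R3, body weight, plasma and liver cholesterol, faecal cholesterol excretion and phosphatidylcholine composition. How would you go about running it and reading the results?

I'll start with where the vector goes. Injected intraperitoneally, it bathes visceral fat, pancreas, diaphragm and abdominal wall before much of it reaches the circulation and liver. AAV8 favours hepatocytes, but it can enter those other tissues, and CAG will drive expression there too. At this modest dose I'd expect little in distant muscle, but local fat is directly exposed. CYB5R3 supports fatty acid desaturation and redox metabolism, so expression in fat could alter weight and lipid delivery to the liver. The liver would probably dominate, but even a partial contribution from elsewhere undermines "liver alone", and measuring only liver CYB5R3 cannot reveal it.

Next I follow the genomes that do arrive. A dose of 1 × 10^10 is roughly 3 × 10^11 per kilogram, which may reach only some hepatocytes, and turnover in a fatty liver could dilute the episomes. A respectable average protein level could hide many uncorrected cells, making a negative result ambiguous.

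Finally, I follow the cholesterol. Switching to chow will lower it in all groups, so spontaneous recovery could narrow the gap available for rescue. Your matched controls handle this, provided the control knockouts still differ from wild type at eight weeks.

I would replace CAG with a hepatocyte-specific promoter such as TBG, preferably inject intravenously, and pilot the dose for near-wild-type protein levels and broad staining across the liver. I'd check vector-derived RNA in liver, visceral fat, pancreas, intestine, heart and muscle, and collect timed faeces with food intake. If expression is confined to liver and cholesterol levels and excretion return towards wild type relative to control knockouts, that supports hepatic sufficiency, with phosphatidylcholine changes suggesting a mechanism. With the present vector and measurements, the same improvement would show that CYB5R3 delivery rescues the phenotype, but would not establish that the liver alone is enough.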